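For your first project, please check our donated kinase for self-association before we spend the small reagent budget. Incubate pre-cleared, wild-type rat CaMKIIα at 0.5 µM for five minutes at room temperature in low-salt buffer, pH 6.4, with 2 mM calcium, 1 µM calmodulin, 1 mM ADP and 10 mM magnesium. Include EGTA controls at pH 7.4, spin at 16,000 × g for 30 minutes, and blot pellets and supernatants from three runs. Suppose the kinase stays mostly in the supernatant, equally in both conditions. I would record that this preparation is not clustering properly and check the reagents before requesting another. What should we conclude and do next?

These conditions ought to favor clustering. Calcium-bound calmodulin opens the subunits, nucleotide and mildly acidic pH promote contacts between holoenzymes, and the EGTA control at pH 7.4 should stay soluble. Before blaming the preparation, I want to know whether the assay could leave a healthy kinase in the supernatant.

Could calmodulin run short? At the usual convention of 0.5 µM subunits, it is in twofold excess, and 2 mM calcium easily saturates it. It would be limiting if the concentration meant dodecamers, but nothing suggests that. Magnesium comfortably exceeds ADP, and ADP fills the nucleotide site without supporting the autophosphorylation that can oppose clustering with ample ATP. Much less kinase or a much shorter incubation might leave assemblies too small to pellet, but five minutes at this concentration should suffice, and more time would mainly invite nonspecific aggregation.

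The spin also seems appropriate, since it should collect large clusters while leaving individual holoenzymes in solution. Pre-clearing removes existing aggregates, and blotting both fractions shows whether the protein is actually there. Loss to the tube wall would not explain a strong supernatant signal. The control changes both calcium and pH, which would complicate assigning a positive result to either, but does not undermine a negative one.

Equal solubility across three runs would therefore be a meaningful failure, and I am fairly confident of that. It would not identify the cause, because inactive calmodulin, a wrong final pH or a bad nucleotide stock could look the same as damaged kinase. The proposed reagent check addresses that risk at little cost.

I would run the assay as written. If the kinase stays soluble, I would record that this preparation shows no detectable self-association under conditions expected to induce it, check the reagents as planned, and request another preparation if they prove sound.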